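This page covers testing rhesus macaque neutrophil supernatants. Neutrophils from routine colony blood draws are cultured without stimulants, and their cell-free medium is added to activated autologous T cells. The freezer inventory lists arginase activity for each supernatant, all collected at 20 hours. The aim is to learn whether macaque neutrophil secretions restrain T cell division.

1. Add harvests at 30 minutes, 48 hours and 72 hours at matched density. Human neutrophils release a small stimulant within minutes, while arginase dominates only after two to three days.
2. Allow for enhancement by the 20-hour stocks. High enzyme capacity does not establish arginine depletion.
3. Condition parallel cultures with 1 mM nor-NOHA throughout to separate the two effects.
4. Divide proliferation by each animal's activated control and report every harvest separately. The human pattern may not hold in macaques, and one harvest cannot reveal a reversal.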